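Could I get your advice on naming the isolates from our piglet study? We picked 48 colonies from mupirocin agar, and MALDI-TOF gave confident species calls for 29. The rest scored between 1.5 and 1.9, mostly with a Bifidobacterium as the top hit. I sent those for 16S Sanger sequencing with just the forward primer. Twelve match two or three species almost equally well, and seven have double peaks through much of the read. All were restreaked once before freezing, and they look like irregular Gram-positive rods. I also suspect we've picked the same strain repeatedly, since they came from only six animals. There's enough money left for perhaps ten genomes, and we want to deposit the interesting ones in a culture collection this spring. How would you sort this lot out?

I'd purify first, remove duplicates by fingerprinting, and let the genomes settle the names. More 16S sequencing won't reliably separate closely related bifidobacteria.

- The seven with double peaks are probably mixed, as one restreak often isn't enough. Take them through two or three single-colony rounds on MRS with cysteine, keeping different colony types, then refreeze and resequence. If a trace still starts clean and turns double at a fixed point, suspect differing 16S copies within one strain and try the reverse primer.
- The twelve ambiguous matches probably reflect the limits of 16S, and pig species are often poorly represented in MALDI libraries. Repeat MALDI on fresh growth with a full formic acid and acetonitrile extraction. Where only the genus is clear, use Bifidobacterium sp. plus a permanent isolate code.
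- The 29 confident calls can stand provisionally, but restreak these and the twelve before going further.

Next, run rep-PCR, such as BOX-PCR, on all the purified isolates, including duplicate extractions of a few to show how much identical patterns vary. Treat matching patterns from the same piglet as one strain. Keep matches from different animals in the freezer, but give them lower priority, since littermates and penmates share strains. RAPD is a reasonable alternative if you already run it.

Sequence about eight distinct representatives, favouring those you'd deposit and those still unnamed, and hold two slots for surprises. Short reads are sufficient. Check the assemblies for contamination, then compare them with type strains using TYGS and average nucleotide identity. Values above about 95 to 96% support a species name, while lower values against all close relatives suggest a new species.

Contact the collection now, because authentication and paperwork can take months, and deposit from the same stock you sequenced. If you do have a new species, valid naming requires deposits in two collections in different countries.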